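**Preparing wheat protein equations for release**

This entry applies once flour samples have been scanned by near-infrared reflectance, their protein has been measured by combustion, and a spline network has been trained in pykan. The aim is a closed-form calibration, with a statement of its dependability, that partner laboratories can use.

Analysts usually convert once per seed, which hides that an identical rerun can produce a useless equation from an equally accurate network.

1. Run about ten seeds, repeating at least three about six times, because stability differs between seeds.
2. Store every equation, because rerunning may not recover it.
3. Compute validation fidelity to expose bad copies: one minus the mean squared equation–network difference divided by the variance of network predictions.
4. Report within-seed and between-seed spread separately, because their causes differ.
5. Also try Gaussian radial edges, which make conversion unnecessary.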